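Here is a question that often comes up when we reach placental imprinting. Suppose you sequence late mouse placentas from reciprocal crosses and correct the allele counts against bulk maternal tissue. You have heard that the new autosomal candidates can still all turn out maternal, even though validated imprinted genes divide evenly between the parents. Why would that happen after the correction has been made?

The most probable answer is that you are still reading some of the mother's RNA. Her cells contain only her alleles, so reversing the cross does not expose them. Bulk correction deals with most of this across the transcriptome. But many of the surviving candidates are expressed in maternal cells next to invasive trophoblast, and a bulk reference may represent those cells poorly.

Now, don't conclude that they are all false. Most are also upregulated in fetal invasive trophoblast, where some might be imprinted, and not every candidate fits the interface pattern. Tfpi2 and Tnfrsf23 are expressed at that interface and are imprinted. Knowing where a gene is expressed cannot settle the matter.

What you need is the bias in fetal transcripts. You could try purifying trophoblast, or transferring embryos into a host whose alleles you can tell apart from theirs. Until you have that evidence, put your new maternal autosomal calls in a separate table, call them unresolved, and run your imprinting analyses without them.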